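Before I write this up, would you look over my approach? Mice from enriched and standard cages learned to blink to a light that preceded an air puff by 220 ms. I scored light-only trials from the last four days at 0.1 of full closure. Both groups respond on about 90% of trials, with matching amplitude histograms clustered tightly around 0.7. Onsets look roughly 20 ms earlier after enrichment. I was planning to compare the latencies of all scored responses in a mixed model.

Your plan fits these data. I would hesitate if one housing group had fewer or weaker blinks, because chance eyelid movements just over the cutoff would then make up more of its responses and could pass for altered timing. That situation calls for amplitude as a covariate. Your groups respond equally often, with equally large closures, so neither carries an excess of small detections, and adjustment should make little difference.

Go ahead with every scored trial that has a flat baseline, using a window that runs past 220 ms. Analyze onset and time to peak in turn with:

`latency ~ housing + factor(day) + (1|cage) + (1|mouse) + (1|mouse:day)`

I have included cage because housing is applied to whole cages, and cagemates may resemble each other. If you also care about regularity, work out SD divided by mean latency for each animal and compare the groups, again allowing for cage.

In the paper, give the housing effects with their confidence intervals, and put the response rates and amplitude histograms beside them so readers can see that learning strength was comparable. If the model supports the earlier onset, describe it as a timing difference.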